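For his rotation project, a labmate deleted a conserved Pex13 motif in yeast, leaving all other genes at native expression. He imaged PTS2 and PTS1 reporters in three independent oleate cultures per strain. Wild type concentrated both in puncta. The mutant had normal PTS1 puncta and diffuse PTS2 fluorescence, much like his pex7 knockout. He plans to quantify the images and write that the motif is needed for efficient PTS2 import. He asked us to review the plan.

His plan is sound. Native expression misleads when a mutant looks normal, because surplus Pex7 can keep delivering cargo despite a fault in its cycle. Such a mutant has to be retested with less carrier before the motif is called dispensable. This mutant already leaves PTS2 cargo in the cytosol, so the defect is in plain view and building depletion strains is unnecessary.

He should finish in the usual way.

1. He should confirm that all strains were induced identically and imaged with the same settings, without saturated pixels.

2. He should outline peroxisomes using the PTS1 channel. Finding them in the PTS2 channel would miss the very organelles that failed to import.

3. After subtracting background, he should divide mean peroxisomal fluorescence by mean cytosolic fluorescence for each reporter in each cell.

4. He should summarize each culture separately and compare mutant with wild type using cultures as replicates. The knockout shows the ratio expected without Pex7-dependent import, and a normal PTS1 ratio argues against a general peroxisome failure.

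5. He should check by immunoblot that the altered Pex13 and Pex7 are present at normal levels, and restore intact PEX13 to confirm that import returns. These routine controls tie the phenotype to the deletion.

If the measurements bear out the images, he can state that the motif is required for efficient PTS2 import at native Pex7 levels.

The images do not reveal which step fails, since weaker entry and faulty recycling can both leave cargo outside. Should he pursue that later, he can clear lysates at 2,000g, pellet organelles at 20,000g, and compare pellet with total Pex7. Enrichment would suggest failed return, although placing Pex7 inside the organelle would require protease protection. His present claim does not depend on that work, and he can go ahead.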